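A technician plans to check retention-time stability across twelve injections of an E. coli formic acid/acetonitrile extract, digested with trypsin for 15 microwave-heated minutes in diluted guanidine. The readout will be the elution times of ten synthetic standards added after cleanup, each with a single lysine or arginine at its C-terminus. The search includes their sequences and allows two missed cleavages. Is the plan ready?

A fixed search limit is being applied to a hurried preparation. Such limits mislead when the cases of interest fall outside them. In this kind of digest, heavily miscleaved peptides can be the majority, and allowing two missed cleavages instead of five typically forfeits over half the identifications.

That loss may well occur among the bacterial peptides, but they are only background here. The standards have no internal cleavage sites, so all ten are eligible for scoring, and naming more of the background could not change when they elute.

The plan can run as written. Keep the limit at two, extract each standard's retention time, and compare it across the twelve injections.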